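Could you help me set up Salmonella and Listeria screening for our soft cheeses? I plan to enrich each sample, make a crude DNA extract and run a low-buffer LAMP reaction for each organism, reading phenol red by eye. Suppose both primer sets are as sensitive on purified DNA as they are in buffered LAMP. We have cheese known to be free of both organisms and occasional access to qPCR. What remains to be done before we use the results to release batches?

Your main job is to measure each target's detection limit in cheese. A primer set can amplify from enriched food extract without clearly changing the dye, despite performing well on purified DNA. This is known for one Vibrio primer set with xylenol orange in spiked, autoclaved shrimp, so for cheese it is a risk to check.

Spike replicate portions of clean cheese with each organism at 1, 10, 100, 1,000 and 10,000 CFU per 2.5 g, and leave some unspiked. Put them all through your routine enrichment and extraction. Test every extract by both colour and qPCR, and find the lowest level that each detects consistently. Judge the organisms separately, because success with Salmonella cannot vouch for the Listeria primers.

If colour needs more cells than qPCR for a target, send that target's routine colour negatives for qPCR. Clear positives with valid controls need no check for this fault. Rely on colour alone once a target matches qPCR in both spiked and naturally contaminated cheese. Until then, confirm negatives before releasing a batch.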